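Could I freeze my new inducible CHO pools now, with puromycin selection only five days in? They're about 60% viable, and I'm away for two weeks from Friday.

Yes, freeze them as insurance, but expect slow recovery at 60% viability and incomplete selection. If a colleague can feed and split a flask in puromycin while you're away, keep one going too, and have them bank it above 90% viability.

Otherwise, wait until Thursday or Friday to gain recovery time, giving them puromycin-free medium for the last day. Rinse off dead cells if they're adherent, or spin gently at 100 to 200 g if in suspension. Freeze several vials at 2 to 5 million viable cells each (10 million for suspension) in medium with 10% DMSO, cooling slowly. Two weeks at minus 80 °C is fine.

Thaw without puromycin, restart it after about 48 hours alongside untransfected cells, and test induction once those controls have died.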